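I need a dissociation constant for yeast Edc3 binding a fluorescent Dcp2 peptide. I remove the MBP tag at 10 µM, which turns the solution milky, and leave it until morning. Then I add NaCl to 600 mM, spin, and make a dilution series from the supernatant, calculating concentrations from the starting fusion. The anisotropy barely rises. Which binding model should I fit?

Edc3 condenses below 1 µM and its droplets resist salt, so your supernatant probably holds far less than you calculated. Postpone fitting. Cleave fresh aliquots and, within an hour of clouding, add pH-adjusted arginine across 0 to 750 mM. Waiting overnight raises the amount needed. Spin, compare supernatant and unspun bands on a gel, and choose the lowest dose recovering nearly everything. Measure that stock's concentration and titrate the same day, holding arginine constant across wells. Repeat at a second level that keeps Edc3 soluble, since arginine may weaken binding too.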